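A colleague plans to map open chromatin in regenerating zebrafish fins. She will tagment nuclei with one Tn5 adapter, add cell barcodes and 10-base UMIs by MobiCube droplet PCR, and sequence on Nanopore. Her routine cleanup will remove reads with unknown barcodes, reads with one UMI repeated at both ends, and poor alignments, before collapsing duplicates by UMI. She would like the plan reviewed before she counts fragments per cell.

The customary cleanup treats a repeated UMI as an artifact, and that could throw away much of her good data. It assumes that the two ends are primed independently, so that random 10-base UMIs would agree about once in a million reads. Yet in human GM12878 dscNanoATAC, with the same barcoding chemistry, they agree in about four fifths of dual-barcode reads. Since roughly three fifths of retained reads have two barcodes, her filter would cost about half of such a library. A strand probably copies its own tag through a brief hairpin, although that mechanism is unproven.

The proportion in fin tissue may differ, so I recommend starting with the following procedure, which includes a check.

1. Extract the barcode and UMI from both ends, and match the barcodes to the whitelist.
2. Take about 100,000 reads before any clipping filter. Among dual-barcode reads, calculate the fraction whose UMIs agree, then recalculate it after shuffling UMIs within each cell. Look for agreement far above the shuffled level, with varied UMIs and inserts that align once.
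3. Remove reads with no whitelisted barcode or with conflicting cell barcodes. Also exclude inserts followed by their own reverse complement, because their ends do not represent two Tn5 insertions.
4. Keep the remaining reads, whether they have equal UMIs, unequal UMIs or just one barcode.
5. Retain primary alignments with mapping quality of at least 30 and with soft and hard clipping each under 150 bases.
6. Collapse duplicates by cell barcode and mapping coordinates, for example with umi_tools dedup using --per-cell and --ignore-umi. One fragment can carry different UMIs, so collapsing by UMI risks counting it repeatedly.

The change that matters most is the fourth step. I would approve the plan once the repeated-UMI filter is removed and duplicates are defined by cell and position.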